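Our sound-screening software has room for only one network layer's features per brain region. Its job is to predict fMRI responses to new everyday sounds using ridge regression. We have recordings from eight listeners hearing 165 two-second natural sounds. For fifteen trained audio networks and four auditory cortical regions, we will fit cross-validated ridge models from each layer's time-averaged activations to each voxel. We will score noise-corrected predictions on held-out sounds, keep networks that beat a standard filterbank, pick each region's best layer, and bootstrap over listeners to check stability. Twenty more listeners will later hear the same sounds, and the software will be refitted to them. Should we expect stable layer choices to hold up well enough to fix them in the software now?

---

Eight listeners is a small group, so could a layer win because of their quirks? Each listener contributes many voxels, but those are correlated, which makes the listener the right unit to resample. Layers are also compared within the same brains, so differences in overall signal quality largely cancel. A bootstrap of eight is rough, yet a preference that survives it is unlikely to depend on one unusual person. The twenty newcomers will get their own regression weights, so only the broad match between a region and a processing stage has to carry over.

Does choosing the best of many layers invite a lucky winner? It inflates the winning score slightly, but the software needs a good choice more than an unbiased score. Neighbouring layers carry overlapping information, and luck mostly swaps candidates whose true performance is close. If the runner-up wins in the next group, little accuracy should be lost. Noise correction should not upset this, since the voxel's reliability is the same whichever layer predicts it.

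What about reusing the same 165 sounds? Agreement between the groups will not independently demonstrate transfer to other sounds. However, layers are already scored on sounds excluded from fitting, and the intended inputs are everyday sounds of the same general kind. Ridge shrinkage copes with having more features than sounds, and cross-validation penalises layers that cannot be fitted well from so few. The later refit will face the same limit, so the selection matches its eventual use.

Could time averaging discard something essential? It removes fine timing, but the blood oxygen response unfolds over several seconds and largely integrates a two-second clip anyway. Averaging suits the quantity being predicted, and that remains true for the new listeners.

I am fairly confident that layers which prove stable across these eight people will remain best, or close enough to make little practical difference, in the next twenty. Go ahead as planned and fix those choices in the software.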